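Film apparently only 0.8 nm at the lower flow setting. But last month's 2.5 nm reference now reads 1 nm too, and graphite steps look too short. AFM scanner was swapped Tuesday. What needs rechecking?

Recheck the Z calibration first. The reference and the graphite steps both read low, which points to the scanner swap. If the reference's factor of 2.5 applies, the 0.8 nm film is really about 2 nm, though that's only an estimate for now.

1. Confirm that the software loaded the new scanner's calibration file, with the right Z range and gain. Leftover settings from the old scanner are the likeliest cause.

2. Measure a certified step standard, ideally 20 nm or smaller, and recalibrate Z if needed. Check X and Y against its pitch too.

3. Image several steps on freshly cleaved graphite, which should be multiples of 0.335 nm. Single steps near 0.13 nm would match the suspected error.

4. If graphite reads correctly but the reference stays low, fit a fresh tip and image more gently, since the film may be compressed. Level using only the bare substrate.

5. Remeasure the reference and the low-flow film in one session with the same tip and settings.

Flag all heights recorded since Tuesday and keep the raw files, because they can be rescaled if the error proves constant. If it varies with step height or won't calibrate out, use another AFM and contact the supplier. Leave the flow setting alone until the reference is back near 2.5 nm.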